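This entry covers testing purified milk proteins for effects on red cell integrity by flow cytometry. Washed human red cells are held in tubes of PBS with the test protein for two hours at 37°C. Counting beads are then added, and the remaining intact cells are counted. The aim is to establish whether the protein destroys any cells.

Most people would compare counts with PBS and call a match harmless. However, human red cells reportedly lyse in PBS in a microplate assay, apparently less with albumin. If your protein also reduces background loss, its damage could go unseen.

1. Count PBS and equimolar bovine albumin controls against time zero, to reveal background loss.
2. If albumin preserves more cells, test another inert protein, because protection might be albumin-specific.
3. If those proteins agree, use albumin as zero loss.
4. Otherwise report both baselines, and score borderline samples as damaging only if loss rises with dose or falls specifically with a mutant or inhibitor.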